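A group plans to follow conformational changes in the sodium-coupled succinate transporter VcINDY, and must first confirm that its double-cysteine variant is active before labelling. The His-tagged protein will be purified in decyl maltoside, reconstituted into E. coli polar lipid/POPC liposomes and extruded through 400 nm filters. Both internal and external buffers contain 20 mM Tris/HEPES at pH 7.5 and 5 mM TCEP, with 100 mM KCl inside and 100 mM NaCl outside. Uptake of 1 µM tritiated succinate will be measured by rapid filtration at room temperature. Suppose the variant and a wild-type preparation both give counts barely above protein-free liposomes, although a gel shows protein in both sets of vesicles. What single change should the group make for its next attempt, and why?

Start with the fact that the wild type failed too. That points away from the cysteines and toward something both preparations share. The gel shows that protein is present, though it cannot show that the protein works.

Could the preparation be at fault? Decyl maltoside is reasonably mild, and these lipids and this vesicle size suit a bacterial transporter. Residual detergent could make the vesicles leak, but nothing particular suggests that. Mixed orientation or room temperature might reduce uptake without abolishing it.

Now consider the driving force. Three sodium ions enter with each doubly charged succinate, so positive charge accumulates inside and slows transport. Valinomycin would relieve that, but with 100 mM sodium outside and almost none inside, you should see early uptake without it. At pH 7.5, succinate is mostly in the transported form.

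Is 1 µM succinate too little? For a transporter with micromolar affinity, it should give a good signal. It does, however, leave the binding site easy for a competitor to occupy, so look at what else is in the buffer.

TCEP is there at 5 mM, five thousand times the substrate concentration. Its protection of cysteines should level off well below that, while any interference keeps growing. It also carries three carboxylates on short arms, and this transporter recognises small carboxylates. Even weak binding could exclude much of the succinate. TCEP hydrochloride can acidify a buffer as well, although I take the stated pH to be the final one.

I would replace the TCEP with 1 mM DTT in both buffers and leave everything else alone. DTT should keep the cysteines reduced without offering carboxylates to the binding site. Run the wild type alongside again, since its recovery would tell you the assay can now judge the variant, and remove the DTT before labelling because it consumes thiol-reactive dyes. I am moderately confident in this change. Competition by TCEP is an inference from its structure and concentration, but it would explain both failures at once.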